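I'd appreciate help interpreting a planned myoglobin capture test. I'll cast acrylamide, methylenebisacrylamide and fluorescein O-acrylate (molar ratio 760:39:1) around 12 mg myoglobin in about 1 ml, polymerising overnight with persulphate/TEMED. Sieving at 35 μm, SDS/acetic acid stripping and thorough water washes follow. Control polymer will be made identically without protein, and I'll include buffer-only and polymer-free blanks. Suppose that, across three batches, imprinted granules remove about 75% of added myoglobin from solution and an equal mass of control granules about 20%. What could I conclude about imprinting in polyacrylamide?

You could conclude that casting this polyacrylamide around myoglobin gives it a reproducibly greater ability to take up myoglobin, which is good evidence of an imprinting effect. The imprinted granules remove about 3.75 times as much as the control, a difference of 55 percentage points.

The control is what supports that reading. It shares the monomers, fluorescein, sieving and washing, so its 20% estimates ordinary adsorption and entry into the gel's water. The polymer-free blank accounts for losses to the tubes, and the buffer-only blank shows the background in your measurement. Agreement across three batches makes an accident of one casting unlikely.

Incomplete stripping might seem a threat, since only the imprinted polymer ever contained protein. However, leftover template would occupy sites or leak into the supernatant, and both would lower apparent removal. Leftover SDS can bind or precipitate protein, but with both polymers stripped and thoroughly washed alike, it is an unlikely source of so large a gap.

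The result applies to this formulation at the protein concentration, buffer and contact time you use. It measures uptake, so a further claim that the sites prefer myoglobin to other proteins would need a comparison with something like cytochrome c or lysozyme. For the present experiment, report removal for each batch alongside its control, with the amount bound per gram of polymer.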